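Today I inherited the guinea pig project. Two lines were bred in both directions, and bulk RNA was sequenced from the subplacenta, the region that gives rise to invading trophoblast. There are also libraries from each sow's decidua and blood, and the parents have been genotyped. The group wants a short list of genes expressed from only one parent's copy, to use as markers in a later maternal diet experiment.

Above all, I need to find out whose cells make each maternally biased transcript. I will request intact implantation sites for RNA in situ hybridization, and fresh tissue for allele counts in cells genotyped as fetal. If the sow's cells beside the trophoblast stain, I cannot interpret the bulk ratio, even if both sides stain.

My first instinct was just to subtract c × r from the difference in one line's allele share between crosses, with c the contamination estimated from biallelic genes and r the decidua-to-subplacenta expression ratio. I will still do that as a screen. But r describes average decidua, whereas my samples carry the thin contact layer, which barely registers in that average. Its genes could stay heavily maternal in both crosses and pass the decidua and blood checks while everything else settles at 50:50.

I don't know how large this effect is in guinea pigs, so the sections matter. Paternal markers cannot arise this way. New maternal ones stay off the panel, labeled unresolved, until fetal cells themselves show the bias.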